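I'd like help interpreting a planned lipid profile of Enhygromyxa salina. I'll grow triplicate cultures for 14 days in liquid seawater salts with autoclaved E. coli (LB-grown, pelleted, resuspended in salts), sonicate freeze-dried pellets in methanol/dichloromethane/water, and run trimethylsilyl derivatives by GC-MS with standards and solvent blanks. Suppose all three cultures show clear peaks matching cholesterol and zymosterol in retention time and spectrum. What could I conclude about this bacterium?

The main question is whether anything besides the myxobacterium could supply these sterols. Seawater salts contribute none, and E. coli makes none, nor does autoclaving create them. LB could carry traces from yeast extract or casein digest, which solvent blanks would miss. However, these are water-soluble, lipid-poor ingredients, and pelleting discards nearly all the broth. Clear peaks would require substantial carryover, and a yeast source should bring conspicuous ergosterol. That explanation is unlikely.

Fingerprints, plastics and glassware can introduce cholesterol, but extraction contamination should also appear in the blanks and would poorly explain zymosterol, a biosynthetic intermediate. Freeze-drying, sonication and the solvents release lipids, perhaps with slight oxidation, while silylation only caps hydroxyl groups. None can build a sterol skeleton or plausibly turn other bacterial lipids into this pair.

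With clean blanks, the reasonable conclusion is that E. salina synthesises cholesterol under these conditions, with zymosterol supporting a pathway through demethylated sterol intermediates. This is unusual for a bacterium, but credible in myxobacteria, some of which make sterols. Extracting the autoclaved food alone would be a cheap confirmation. The profile covers free, extractable sterols and does not establish the enzymes involved or any conjugated pool.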